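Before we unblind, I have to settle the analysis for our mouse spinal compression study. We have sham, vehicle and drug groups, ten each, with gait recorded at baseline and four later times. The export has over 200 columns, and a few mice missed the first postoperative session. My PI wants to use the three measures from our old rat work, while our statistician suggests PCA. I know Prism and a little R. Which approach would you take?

I'd go with your PI's prespecified measures, provided they make sense for a bilateral injury in your mouse strain, and keep PCA exploratory. With 30 mice and over 200 correlated columns, components can be unstable and hard to interpret.

1. Name one primary outcome and make the other two secondary, with Holm correction. Regularity index, print position and hind base of support are reasonable replacements if any rat measure doesn't transfer. Average left and right where applicable. Check the pooled baselines first, since some strains, such as A/J, have poor regularity and print position before injury, which can mask a mild deficit. If yours do, consider girdle support (time on only the forepaws or only the hindpaws), though its sensitivity in your model is uncertain.

2. Make drug versus vehicle the primary comparison, either at the final session or averaged over specified sessions. Sham confirms the deficit.

3. Fit a mixed model to the postoperative data, with group, categorical time, their interaction, baseline and a random intercept for mouse. Use lmerTest and emmeans in R. Prism's mixed model on change from baseline is a workable fallback.

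4. Find out why sessions were missed. The model handles technical losses, but mice that couldn't step are missing because of severity. In that case, start the gait analysis at the second postoperative session and report how many could walk at the first.

5. Report speed, and adjust for it only in a sensitivity analysis, since faster walking may be part of recovery.

If your statistician wants a composite, fix its variables and weights while still blinded. Have both of them approve a dated plan, including exclusions, and test the script on dummy group labels.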